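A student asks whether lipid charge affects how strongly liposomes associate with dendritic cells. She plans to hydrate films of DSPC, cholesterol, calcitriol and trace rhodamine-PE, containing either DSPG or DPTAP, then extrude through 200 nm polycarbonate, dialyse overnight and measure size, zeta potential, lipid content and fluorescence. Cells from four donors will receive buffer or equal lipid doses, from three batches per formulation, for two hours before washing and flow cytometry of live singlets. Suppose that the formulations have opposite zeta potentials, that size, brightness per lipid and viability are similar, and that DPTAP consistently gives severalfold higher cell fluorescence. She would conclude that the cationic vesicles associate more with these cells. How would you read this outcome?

Cell fluorescence can stand in for associated lipid only if both formulations give comparable signal for the same amount of material. Charged lipids could alter rhodamine's environment or change recovery during extrusion and dialysis. Here, however, lipid content is measured, doses are equal and brightness per lipid is similar. Similar sizes also imply roughly similar vesicle numbers, so these factors are unlikely to explain a severalfold gap.

The label could behave differently once it meets cells, but rhodamine-PE is anchored by two acyl chains and should transfer slowly from rigid DSPC and cholesterol bilayers. Its fluorescence is fairly insensitive to endosomal pH, and trace labelling leaves little room for dequenching. Cationic lipids can damage or clump cells, which would inflate the signal, but similar viability and gating on live singlets largely answer that concern.

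Calcitriol retention might differ between the bilayers, and calcitriol does alter dendritic cell behaviour. Those effects depend mainly on transcription and develop over many hours to days, making them an unlikely source of so large a difference at two hours. The cationic vesicles might also adsorb different proteins or cluster in the medium. Such behaviour would be part of how their surface brings them into contact with cells under these conditions, so it would bear on the mechanism without overturning the observation.

Flow cytometry after washing cannot separate surface-bound vesicles from internalised ones. That would undermine a claim about uptake, but association includes both. Likewise, DPTAP and DSPG differ in chain length and headgroup structure as well as charge, which would matter if she claimed that charge alone was responsible. Her stated conclusion only identifies which of these vesicles associates more.

She should go ahead as planned. The supposed outcome would support, with good confidence, the reading that the cationic DPTAP vesicles associate more with these dendritic cells than the DSPG vesicles under the tested conditions.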